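At first glance, I would take fading fluorescence in a fly neural tumour for regression. Yet in larvae kept from pupating, dormant tumour cells can lose their lineage label and stay put, possibly because transcription falls. An independent stem cell stain still finds them.

My other reading concerns synuclein deposits in mouse brain. Some lack the customary phosphorylation marker, for unknown reasons, and these often sit in dying cells, so insisting on the marker undercounts death. In both cases, detectability varies with the condition of the thing counted.

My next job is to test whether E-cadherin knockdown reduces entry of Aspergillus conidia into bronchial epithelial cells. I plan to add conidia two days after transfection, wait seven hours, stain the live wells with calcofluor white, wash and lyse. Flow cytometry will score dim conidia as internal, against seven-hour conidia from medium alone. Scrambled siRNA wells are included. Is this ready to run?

I too am trusting a signal to stay constant while its source changes state. My conidia resemble the dormant fly cells, and calcofluor is the unreliable marker. Epithelial cells suppress conidia that they haven't engulfed, probably leaving less stainable wall. Whereas unmarked brain deposits drop out of the count, my unmarked conidia would be added to the internal group. Uptake would look high in both arms, and I might wrongly dismiss E-cadherin.

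So the readout has to change. External conidia can be dim in coculture, and matching the incubation time of a cell-free control won't reveal it. I'll use calcofluor only to label all conidia beforehand, with serum equal throughout. After fixation, I'll outline membranes with fluorescent wheat germ agglutinin, 5 µg/mL for 30 minutes, and take confocal z-stacks through whole cells. Of 100–200 cell-associated conidia per well, I'll report the percentage lying entirely within the boundary.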